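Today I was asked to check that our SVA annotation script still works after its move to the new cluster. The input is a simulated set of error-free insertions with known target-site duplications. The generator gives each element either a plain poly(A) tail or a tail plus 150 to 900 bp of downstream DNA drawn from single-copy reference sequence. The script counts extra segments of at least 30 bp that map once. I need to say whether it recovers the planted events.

My first question is whether either filter could reject a true event in this input. In real genomes, both could. Some 3′ transductions amount to roughly 9 bp of the parent's target-site duplication and need confirming against that parent's flank. Others hit several loci because related insertions in the reference carry the same DNA.

This generator creates neither case. Its smallest segment is five times the cutoff, and everything it draws occurs once in the reference. I therefore have no reason to add a search of parental flanks or a review of competing hits.

I'll run the script unchanged against the reference build used for the simulation. Then I'll join its calls to the truth file by insertion ID, compare origin coordinates and strands, and count missed and spurious calls. Elements with plain tails should come back negative. If anything disagrees, I'll look at trimming, coordinate conventions and the aligner installation.

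My sign-off will cover recovery of long, single-copy segments on the new cluster, since that is what this input tests.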